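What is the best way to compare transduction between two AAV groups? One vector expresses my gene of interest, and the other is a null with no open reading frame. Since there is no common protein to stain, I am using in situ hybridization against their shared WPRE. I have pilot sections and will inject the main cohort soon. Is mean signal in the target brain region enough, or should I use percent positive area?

Both measures can make a properly delivered null look underdosed. Use anatomical spread, backed by vector DNA.

A coding transcript usually fills the cell, while one lacking an open reading frame tends to show up as small puncta. It is probably held in the nucleus or broken down faster. Mean signal and positive-pixel area therefore reflect the RNA's fate as well as delivery. Expect the null to be weaker, even if its dose is higher and your protein kills neurons.

Here is how I would proceed.

1. Titer both stocks by droplet digital PCR and match the doses. Values from qPCR can differ by roughly a factor of two.
2. Put in your protocol that faint, punctate null labeling is compatible with equal delivery. Rule out normalizing outcomes to density or excluding animals with one intensity cutoff.
3. Use your pilots and uninjected tissue to find a threshold that picks up lone puncta. Settings chosen on filled cells may miss them.
4. Draw a boundary around the territory containing labeled cells on serial sections. Coverage is that territory's area inside the target divided by the total target area.
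5. Document puncta versus filling at high magnification with a nuclear counterstain. Reserve density checks for animals given the same construct.
6. If you need a number demonstrating equal delivery, assay vector DNA in tissue taken before any degeneration.

Faint puncta across the whole target are what a successful null injection should look like. Missing or misplaced label calls for checking the surgery and assay. A higher null dose should widen the territory, but don't add virus just to match brightness, because nulls can cause some gliosis at higher doses.

The evidence is slim and supports only the direction of the difference. The mechanism is unconfirmed, and steps 3, 4 and 6 are unvalidated precautions, so look for the pattern in your pilots. This expectation does not apply to protein-coding controls such as GFP.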